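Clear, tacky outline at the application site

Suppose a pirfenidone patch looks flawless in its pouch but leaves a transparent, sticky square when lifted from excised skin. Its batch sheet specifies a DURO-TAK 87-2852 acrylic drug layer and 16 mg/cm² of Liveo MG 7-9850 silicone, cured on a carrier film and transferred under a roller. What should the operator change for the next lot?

Such squares form when the silicone grips the skin more firmly than it grips the acrylic. In this formulation, transferring a finished silicone film gives a joint too weak to survive removal. The specified weight is adequate, so change how the layer is formed.

Dry a fresh drug layer on its backing at 80 °C for an hour, aiming below 1% residual solvent, and cool it. Blend the silicone components 1:1, remove bubbles, and blade the liquid straight onto the acrylic within half an hour. Heat at 80 °C for 20 minutes, then cover with a low-density polyethylene liner.

Keep the 16 mg/cm² target, verifying it from the weights of coated and bare discs of known area. Under these conditions, the layer still comes away at 10 mg/cm² or below.

Peel a sample from a glove. If it smears, cure an equal thickness of that mix on inert film. Failure there calls for correcting the mixing or heating, while success suggests the drug layer, which longer drying might fix. Make the replacement lot when samples leave nothing behind.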